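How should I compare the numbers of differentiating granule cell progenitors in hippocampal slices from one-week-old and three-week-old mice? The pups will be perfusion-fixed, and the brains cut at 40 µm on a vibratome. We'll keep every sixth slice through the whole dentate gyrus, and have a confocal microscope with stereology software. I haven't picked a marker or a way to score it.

Best answer: Growth of the dentate between those ages might seem a problem, but sampling its whole length lets you estimate totals. The other question is whether a stage marker keeps its meaning in your preparation. It can lose it when tissue lives on outside the animal. In cultured hippocampal slices, bulk NeuroD1 mRNA can stay level for two weeks while granule cell production falls about 90%, possibly because maturing cells don't shut it down.

Any such drift needs time alive in culture, and your tissue will be fixed before it is cut. You will be looking at cells as they were in vivo, where NeuroD1 is an established marker of differentiating progenitors. Use the standard approach: immunostain for NeuroD1 with a nuclear counterstain, count positive nuclei with the optical fractionator, blind to age, and compare totals per dentate gyrus.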